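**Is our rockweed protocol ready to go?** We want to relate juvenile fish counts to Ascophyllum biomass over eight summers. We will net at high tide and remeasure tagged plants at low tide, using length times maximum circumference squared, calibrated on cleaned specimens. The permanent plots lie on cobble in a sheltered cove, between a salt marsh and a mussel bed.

**Best answer**

Look at the step where everything inside a loop of tape becomes seaweed. If something else adds to a reading, the named quantity comes out high, and clean standards won't reveal it. In infrared work on some amides, radicals made by light deplete the band used to estimate hydrogen bonding, so bonding is overestimated.

Your addition would be mussels settling in the canopy. Their numbers vary between years, so you could conclude that fish track seaweed when your biomass figure partly tracks shellfish. Teasing out the mussels won't help, as their threads bind the shoots and you would break your tagged plants.

Make one change before starting. Although maximum circumference calibrates best, take length and the circumference 2–3 cm above the holdfast, leaving tangles intact. Recalibrate their product, on log scales, against the cleaned weights of about 200 plants from outside the plots. Expect roughly double the scatter in return for a measurement that works every summer, and compare your fish counts with plot totals.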